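To rank recovery drinks, physiologists subtract urine passed from fluid drunk and call the remainder retained. Concentrated milk drinks, however, can leave unabsorbed carbohydrate that holds water in the bowel. That water departs in stool, yet is credited to the drink.

To assess biodegradability, microbiologists follow dissolved carbon disappearing from a sludge culture. Some can vanish without being metabolised, probably because polymer fragments stick to sludge or glass, so the microbes get too much credit.

Both methods name a difference after just one of its contributors.

**Exercise**

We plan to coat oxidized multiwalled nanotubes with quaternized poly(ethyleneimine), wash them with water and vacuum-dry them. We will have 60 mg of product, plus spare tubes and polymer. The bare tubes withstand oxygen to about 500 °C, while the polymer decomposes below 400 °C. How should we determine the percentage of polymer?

**Solution**

Those temperatures invite another measurement by difference: heat under oxygen and call the lost mass polymer. Any second route of loss would inflate that figure, and a blank helps only if it reproduces the route.

Here the counterpart of stool water or stuck fragments is probably nanotube carbon. Coated tubes appear to burn with their coating at temperatures that bare tubes survive, so thermogravimetry can overstate polymer two- to threefold despite blank correction.

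Stool can be weighed separately, but the furnace balance cannot separate these losses. Measure the polymer's nitrogen instead. Run CHN elemental analysis on the washed, dry product, the starting tubes and the exact quaternized polymer used. Confirm that the nitrogen gain clearly exceeds replicate scatter, then enter the nitrogen mass percentages in:

Polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes).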